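A marine microbiologist would naturally assume that a sterilising filter catches all the cells in seawater. In fact, many of the smallest pass through. The community on the filter then underrepresents those types, although the familiar list of abundant organisms makes it look complete.

A similar confidence attends the spin that clears a detergent-free worm homogenate. Membranes and their bound proteins sediment with the debris, sometimes more in one genotype than another. A protein can then seem depleted while the loading control holds steady. In both cases, recovery favours some components, and those recovered cannot vouch for the others.

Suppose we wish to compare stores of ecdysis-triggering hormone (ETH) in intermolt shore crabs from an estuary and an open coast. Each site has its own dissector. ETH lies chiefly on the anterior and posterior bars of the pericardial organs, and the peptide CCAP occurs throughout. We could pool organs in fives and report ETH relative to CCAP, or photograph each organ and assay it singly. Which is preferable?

The forceps, like the filter, decide what reaches the assay, and the target is concentrated in a part that they may miss. The bars correspond to the smallest cells, CCAP to the loading control, and the two dissectors to the two genotypes. Whoever tears off more bars will produce an apparently hormone-poor population, and pooling will conceal which organs were damaged.

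Avoiding the molt, when the organs are most fragile, does not remove the problem. Even at intermolt, a complete organ holds roughly 20 pmol of ETH, while an incomplete one may yield about 1 pmol, an apparent depletion of 95%. CCAP shows no comparable change, and cannot control for recovery of a peptide whose distribution it does not share.

Choose the photographs. A filtrate can be saved and counted, but missing tissue is best detected by inspection. Score both bars before extraction, exclude incomplete organs on anatomy alone, and report ETH per intact organ, with exclusions for each site.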